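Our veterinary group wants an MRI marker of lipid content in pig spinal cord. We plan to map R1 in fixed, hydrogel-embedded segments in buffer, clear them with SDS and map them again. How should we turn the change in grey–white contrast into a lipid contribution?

R1 reflects water's surroundings, and clearing changes these by both removing material and swelling the tissue. Fixed, elderly human temporal lobe can roughly triple in volume, and at 7 T regains some contrast when shrunk back in 47.5% thiodiethanol. Check whether cord does too: equilibrate unstained segments in that medium, then remeasure volume and R1 with temperature and settings unchanged. A gain beyond scan variability shows that the loss depends on the state scanned. Since the solvent also differs, and this check is unproven for quantifying lipid, report both losses without converting either into a lipid contribution.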